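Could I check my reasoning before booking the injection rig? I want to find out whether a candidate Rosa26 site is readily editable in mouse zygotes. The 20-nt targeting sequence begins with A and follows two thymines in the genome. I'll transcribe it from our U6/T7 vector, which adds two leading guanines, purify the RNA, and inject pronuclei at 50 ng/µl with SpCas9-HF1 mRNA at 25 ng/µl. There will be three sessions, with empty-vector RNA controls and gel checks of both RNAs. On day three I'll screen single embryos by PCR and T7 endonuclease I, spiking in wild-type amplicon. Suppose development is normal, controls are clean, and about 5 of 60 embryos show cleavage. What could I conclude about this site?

Your screen assumes that the nuclease and guide work well together, so that low editing reflects the locus. Adding two guanines for T7 transcription became routine with wild-type SpCas9, which has enough spare binding energy to tolerate them at many sites. HF1 was engineered to give up that margin, and it is much more sensitive to extra or mismatched 5′ nucleotides. Your guide will be 22 nucleotides long, with both guanines mismatched to the genomic TT.

Could that turn a good site into an 8% site? It would take a severalfold loss of activity, which is quite plausible for HF1 with this extension. Removing only the second guanine is not a dependable fix, because even one mismatched G can impair it. Your gels and empty-vector controls would look normal either way.

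T7 endonuclease I can also miss low-level mosaics and some single-base indels. However, your wild-type spike covers uniformly mutant embryos, and the remaining losses are unlikely to reduce abundant editing to 5 of 60.

You could conclude that the site can be edited, once sequencing confirms the positives, but not that it is poorly editable. The likeliest cause of the low rate would be the extended guide paired with HF1. Before booking, switch to wild-type Cas9 or, if you need HF1, order a synthetic guide with exactly the matched 20 nucleotides, starting with A. Running your current combination alongside either would show how much the reagents were costing you.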